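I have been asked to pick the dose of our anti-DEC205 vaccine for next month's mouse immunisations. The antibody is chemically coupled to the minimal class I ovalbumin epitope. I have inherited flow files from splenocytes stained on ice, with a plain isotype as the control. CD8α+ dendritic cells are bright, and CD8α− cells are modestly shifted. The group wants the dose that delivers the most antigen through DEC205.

Fluorescence from this conjugate can have two sources, because the short epitope can itself attach to dendritic cells, even in the cold. That could explain the CD8α− shift and part of the bright peak. My plain isotype has no peptide, so these files cannot settle the dose.

I need an isotype with similar peptide loading, plus uncoupled anti-DEC205. After titrating to below saturation, I will pretreat cells for 15 minutes with 100 µg/ml unlabelled antibody, 15 µM free unbiotinylated peptide, or both. For each subset, I will use medians to calculate the fraction blocked: (unblocked − blocked)/(unblocked − background).

If free peptide nearly clears the isotype conjugate but only dims the vaccine, the epitope is binding. I would then ask for a genetic fusion to whole ovalbumin, or failing that a longer peptide, and check that receptor blockade removes all staining. Evidence for this effect is mostly qualitative, so I need my own estimate of its size. The final dose must come from uptake and priming in mice, judged against the loaded isotype.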